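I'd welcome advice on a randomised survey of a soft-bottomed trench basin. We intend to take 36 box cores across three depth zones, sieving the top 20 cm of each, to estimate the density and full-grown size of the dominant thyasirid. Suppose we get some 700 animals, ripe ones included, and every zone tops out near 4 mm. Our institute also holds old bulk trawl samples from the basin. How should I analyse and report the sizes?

Box cores can take hundreds of small trench thyasirids and still miss large individuals of the same species. Whether those lie deeper or are just rare or patchy is unresolved. Agreement among your zones cannot exclude a bias common to them all, and clams with ripe gonads may have more growing to do.

Before fixing a size, go through any of the old trawls that bit deeply and collected plenty of sediment. Their superiority is not well established, but they can contain the missing shells. Tabulate maximum length by gear, and inspect supposed relatives too, because large shells can be more angular and more strongly furrowed. Try prodissoconchs, or DNA if preservation allows, to confirm matches. Measure to 0.1 mm and describe the size classes separately.

If no haul qualifies, try sieving your first few cores below 20 cm as a separate fraction. Continue routinely if large animals appear. An empty fraction leaves rarity and patchiness possible.

Report density as a minimum, with gear and sieved depth. If cores remain your only source, give ripe size and the largest size examined separately, and state that full-grown size and form are unconfirmed.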